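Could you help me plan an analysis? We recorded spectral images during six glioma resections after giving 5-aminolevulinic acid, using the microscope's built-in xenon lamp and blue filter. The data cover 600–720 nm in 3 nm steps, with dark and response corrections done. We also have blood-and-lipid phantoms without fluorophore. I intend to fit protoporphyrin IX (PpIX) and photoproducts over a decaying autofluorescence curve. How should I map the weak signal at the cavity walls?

Your blue light comes from a filtered xenon lamp, so reflected leakage can outweigh autofluorescence and tilt the background upward despite your corrections. A decaying curve cannot follow that and will probably understate weak PpIX.

Replace it with b₀ + b₁(λ − 660)/60, allowing both coefficients either sign while keeping fluorophores nonnegative. Show wall pixels only where the PpIX amplitude exceeds its 99.99% confidence half-width from that pixel's fit. The bias is inferred, so measure it by adding known PpIX signals to your blank phantom spectra and refitting with both backgrounds.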